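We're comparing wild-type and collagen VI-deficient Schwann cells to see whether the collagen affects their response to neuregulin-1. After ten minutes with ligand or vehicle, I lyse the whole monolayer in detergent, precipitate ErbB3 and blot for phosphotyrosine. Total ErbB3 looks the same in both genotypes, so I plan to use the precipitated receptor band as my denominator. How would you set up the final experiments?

Lysing the whole monolayer puts internal ErbB3, which neuregulin cannot reach, into your denominator. Losing a matrix protein can alter the surface share despite matching totals. A smaller share would make your ratio understate activation per accessible receptor, and a larger one would inflate it.

Add untreated companion dishes to every run, so that you capture the pool before ligand can move it. Label them intact with membrane-impermeable biotin, quench, lyse and pull down with streptavidin. Probe for ErbB3, its partner ErbB2, and transferrin receptor. Verify that the last is steady between genotypes, that cytosolic proteins are absent, and that unlabeled cells give no signal.

Call your vehicle-subtracted ratio R, captured ErbB3 over transferrin receptor S, and input ErbB3 T. Set wild type to one in each run, calculate R × T/S, and then average. Plot this next to R and S.

This index has little testing beyond one other receptor and does not prove direct regulation. Check whether restoring collagen VI reverses any shift, and measure AKT phosphorylation to assess output.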